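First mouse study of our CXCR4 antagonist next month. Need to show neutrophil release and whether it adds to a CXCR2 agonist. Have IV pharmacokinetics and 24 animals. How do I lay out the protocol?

I'd use four mice for a pilot and twenty in a two-by-two design, with five each receiving vehicle, antagonist, agonist or both. Use one strain, sex and age, such as C57BL/6 at 8 to 12 weeks.

- Choose an antagonist dose already tolerated in the PK work that keeps unbound concentrations above the cellular IC90 for an hour or two, and confirm potency against mouse CXCR4. Stay with IV, since you have those data, but inject slowly because some CXCR4 antagonists are acutely toxic at peak levels.
- For the agonist, mouse CXCL1 at about 1 µg IV is a reasonable start. GROβ at 2.5 mg/kg subcutaneously is better if stem cell mobilization is the eventual aim, and spares a second tail injection.
- Give the antagonist at least 20 minutes before the agonist, and never premix them. The CXCR4 antagonist AMD3100 and IV CXCL1 can kill mice rapidly when injected together at doses tolerated separately. This varies between labs and may not apply to your compound, so check your staggered schedule in the pilot.
- Give two pilot mice the antagonist alone, sampling at baseline, 30, 90 and 240 minutes to locate the peak. Give the other two the staggered combination, one at a time, starting at half doses. Watch continuously for 30 minutes, with agreed humane endpoints for collapse or labored breathing.
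- In the main study, give antagonist at zero and agonist near the pilot's neutrophil peak, provisionally 60 minutes. Every mouse gets both injections or the matching vehicles. Randomize in five blocks of four and code the samples.
- Take a baseline several days earlier, then 20 µl into EDTA just before the agonist and 30 and 120 minutes afterward. Use the saphenous vein, keep the total below 10% of blood volume, and check that your analyzer accepts such small samples. Otherwise, use Ly6G flow cytometry with counting beads.

Make absolute neutrophils 30 minutes after the agonist your primary endpoint. Prespecify antagonist versus vehicle to show release, and combination versus agonist to show added benefit. Five per group will detect only large effects, so don't promise synergy. Collect femurs at the end, since fewer marrow neutrophils would support true release.

Keep the agonist dose submaximal, because a saturated response could hide your compound's contribution.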